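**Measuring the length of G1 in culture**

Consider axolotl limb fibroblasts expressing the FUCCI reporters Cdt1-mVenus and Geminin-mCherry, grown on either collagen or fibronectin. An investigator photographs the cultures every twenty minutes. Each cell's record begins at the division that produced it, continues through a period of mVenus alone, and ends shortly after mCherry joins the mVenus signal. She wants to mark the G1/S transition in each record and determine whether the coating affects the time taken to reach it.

Score the first appearance of both colors as G1/S, in the conventional way. These records need no additional label.

Double fluorescence becomes ambiguous when a cell's history is unknown, as in a fixed section. Axolotl FUCCI passes through two double-positive windows, one at G1/S and another from G2/M through mitosis, because the Cdt1 probe returns before the cell divides. In that setting, EdU is supplied for long enough to span G2 and up to fixation. Double-positive cells without label are at G1/S, whereas those with label have completed replication and are at G2/M.

Here, every cell has been watched from birth. Its overlap follows directly on mVenus alone, and its record ends before the mCherry-only stretch that precedes the second window. No G2/M event can enter the measurement, and the analysis proceeds as usual.

1. Subtract background and set a threshold for each channel using cells without the reporters. Apply the same thresholds to both coatings.
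2. Take the frame in which the parent divides as the time of birth.
3. Find the first frame in which mCherry rises above threshold in the mVenus-positive nucleus and stays there in the following frames.
4. Subtract the birth time from this time to estimate G1 length.
5. Note how many cells were lost or never reached the transition, since omitting them silently favors short G1 phases.
6. Compare the coatings across independent cultures.

The result describes time to G1/S. It does not give the length of the entire cycle, because the coating might also affect later phases.

Reports of the second window are mixed, and the pattern may not apply to every line. Before extending this work to fixed samples, check the color order by filming some cells from one division to the next.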